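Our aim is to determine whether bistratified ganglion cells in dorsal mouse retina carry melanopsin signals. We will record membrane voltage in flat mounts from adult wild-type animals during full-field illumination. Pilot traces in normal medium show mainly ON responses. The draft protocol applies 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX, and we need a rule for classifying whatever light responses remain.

The conventional rule credits any surviving response to melanopsin, but these drugs can spare OFF transmission, probably through GluK1 kainate receptors. Cells may consequently stay hyperpolarized during illumination and burst when it ends. We will therefore classify responses only after adding the GluK1 antagonist ACET (1 μM).

Following control recordings, we will cumulatively add L-AP4, then D-AP5 with DNQX, then ACET. Each stage will include 15-second steps spanning 11 to 13.5 log photons/cm²/s. Amplitude will equal the lower voltage envelope over the final five seconds minus baseline, with offset bursts scored separately. Time-matched controls without ACET will test for delayed action of the earlier drugs.

Hyperpolarization that depends little on intensity and largely disappears in ACET will count as probable OFF leakage. Slow, lingering, ACET-resistant depolarization that grows above roughly 12 log units will count as melanopsin-driven, with staining and tracer coupling used to assess its origin.

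Support for leakage is narrow and differs among laboratories. Anyone following this plan should verify it in voltage records, since population spiking may not reveal it.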